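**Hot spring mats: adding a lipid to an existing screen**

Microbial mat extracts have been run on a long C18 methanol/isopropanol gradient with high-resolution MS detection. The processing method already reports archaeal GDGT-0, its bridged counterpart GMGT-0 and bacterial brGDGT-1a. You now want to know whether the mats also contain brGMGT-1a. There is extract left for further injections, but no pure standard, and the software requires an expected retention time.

**Action.** Find brGDGT-1a at m/z 1022.010, then examine m/z 1019.994 over the following minute, including the region under the brGDGT-1a tail. Expect brGMGT-1a as a double peak, roughly 0.4 and 0.7 minutes later. Inspect the remaining trace before fixing the window.

**Likely error.** GMGT-0 runs a few minutes ahead of GDGT-0, but that shift cannot be borrowed for branched lipids. An early window can make a mat containing brGMGT-1a appear to lack it.

**Confirmation.** Extract masses within about 3 ppm, since the target's second carbon-13 isotope peak is only about 9 ppm below brGDGT-1a. Fragment every candidate. The ring-containing brGDGT-1b has the target's formula but readily loses a whole alkyl chain, a loss that the bridge suppresses. Integrate both maxima once they are confirmed.

**If the pattern differs.** These offsets rest on one method applied to marine particles, so mats may show different spacing or splitting. Run a characterised extract containing brGMGTs in normal and reversed phase, compare the distributions and measure your own offsets.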